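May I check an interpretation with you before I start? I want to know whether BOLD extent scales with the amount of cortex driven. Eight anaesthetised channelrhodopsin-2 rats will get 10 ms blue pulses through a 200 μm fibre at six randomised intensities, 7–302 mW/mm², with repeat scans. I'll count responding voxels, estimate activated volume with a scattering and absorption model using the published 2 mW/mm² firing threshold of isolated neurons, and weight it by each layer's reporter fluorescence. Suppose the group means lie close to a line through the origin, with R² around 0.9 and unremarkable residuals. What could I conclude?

The part I'd think hardest about is the horizontal axis, since it is calculated and the 2 mW/mm² threshold comes from isolated cells. Neurons in anaesthetised cortex could easily need somewhat more or less light. Would that undo the relationship?

The model finds the boundary where irradiance falls to threshold, so changing the threshold moves all six volumes in the same direction and leaves their order intact. To the extent that volume follows a power law in intensity, it simply multiplies them by a common factor, changing the slope while preserving proportionality. Absorption and layer weighting make that only approximate, especially at 7 mW/mm², but that point sits near the origin anyway. Over a roughly fortyfold intensity range, a moderate threshold error should affect the calibration much more than the overall trend.

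That means I wouldn't read the slope as cubic millimetres of BOLD per cubic millimetre of firing cortex, particularly as voxel counts also depend on response amplitude and your statistical cutoff. Your question doesn't need that conversion, though. Randomisation protects you against drift, and the residuals give no reason to prefer a curve, although six means could hide mild curvature. Show the individual rats' slopes to convey the variation.

You could reasonably conclude that, over the range tested, the extent of detectable BOLD grows approximately in proportion to the estimated amount of cortex driven by the light.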